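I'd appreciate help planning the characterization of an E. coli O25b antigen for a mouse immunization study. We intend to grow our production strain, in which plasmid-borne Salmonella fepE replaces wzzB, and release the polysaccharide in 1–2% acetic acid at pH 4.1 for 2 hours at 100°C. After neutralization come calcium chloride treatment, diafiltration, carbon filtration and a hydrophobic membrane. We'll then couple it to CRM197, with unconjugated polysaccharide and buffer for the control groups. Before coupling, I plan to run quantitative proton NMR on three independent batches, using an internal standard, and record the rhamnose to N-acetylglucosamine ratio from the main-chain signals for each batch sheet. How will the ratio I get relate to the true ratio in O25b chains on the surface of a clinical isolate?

Your material differs from the clinical surface antigen in chain length and in having been through hot acid and purification, so the question is whether either changes the sugar ratio.

FepE makes the chains longer, but it controls how many repeats are joined, and each repeat is assembled before polymerization. Long and short chains therefore have the same repeat composition, and size selection during diafiltration won't change it. Core sugars and chain ends could skew a total sugar analysis, but they contribute little to the repeat signals of long chains.

Loss of side-branch rhamnose in acid deserves more thought, because it would affect all three batches alike and the internal standard wouldn't correct it. However, pH 4.1 is mild enough to favour cleavage of the much more labile Kdo linkage to lipid A. You would have to lose a fifth of the branches to move the ratio from 2.0 to 1.8, and my rough expectation is a few percent at most.

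Partial loss or migration of O-acetyl groups is more plausible. This shifts rhamnose resonances without removing the sugar, so sum the acetylated and unacetylated forms, and keep O-acetyl and residual acetate signals out of the N-acetyl integral. Any error in the amount of internal standard cancels in the ratio, whereas unequal relaxation doesn't, so use a fully relaxed acquisition.

Your ratio should match that of the clinical isolate's O25b chains within integration error, roughly 5–10%. Expect about 2 rhamnoses per N-acetylglucosamine for the complete repeat. If by main-chain you mean strictly the backbone, excluding the branch rhamnose, the figure is 1:1 in both materials, so state on the batch sheet which signals you counted. No correction for FepE or the extraction is needed.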